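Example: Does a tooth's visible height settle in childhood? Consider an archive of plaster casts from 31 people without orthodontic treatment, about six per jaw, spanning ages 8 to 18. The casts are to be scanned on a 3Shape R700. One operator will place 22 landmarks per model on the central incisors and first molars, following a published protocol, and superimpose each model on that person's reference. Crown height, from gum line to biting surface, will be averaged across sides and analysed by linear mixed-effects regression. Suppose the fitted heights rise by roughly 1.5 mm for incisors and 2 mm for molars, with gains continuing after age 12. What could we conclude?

Superimposition is a possible concern because growing jaws offer few stable reference points. However, crown height is a distance between two points on the same cast, and rigid alignment cannot change it. Casting, scanning and landmark errors are roughly a few tenths of a millimetre, too small to explain gains of 1.5 to 2 mm.

Both ends of the measurement can also change for incidental reasons. Wear shortens the crown, so it would hide some gain. Swollen gums around puberty could shorten it temporarily and then produce a rebound, but this is unlikely to explain a net rise of this size across a decade in both tooth types.

The reasonable conclusion is that visible crown height does not settle in childhood in these untreated people: central incisors and first molars continue to lengthen clinically into adolescence. The gain after 12 should be read from age-specific estimates, since a single straight slope could not show a plateau. Because the anatomical crowns are already fully formed, the increase means that more tooth is exposed. Crown height alone does not separate continued eruption from retreat of the gum margin.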